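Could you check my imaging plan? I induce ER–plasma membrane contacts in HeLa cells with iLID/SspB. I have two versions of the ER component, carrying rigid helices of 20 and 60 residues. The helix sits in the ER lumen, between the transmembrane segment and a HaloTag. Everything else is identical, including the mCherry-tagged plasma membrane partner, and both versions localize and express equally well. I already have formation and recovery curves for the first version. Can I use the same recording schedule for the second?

Yes, use the same schedule and expect similar curves.

Helix length matters when the helix spans the cytosolic gap between the membranes. A longer rigid spacer there makes contacts form sooner, grow larger, dissolve later and settle further above baseline. Your helix is inside the ER, so both versions bridge the gap with the same parts and have the same reach. You can proceed as usual.

1. Choose cells with comparable levels of both components, and keep the illumination identical. Higher expression enlarges contacts, while brighter light adds contacts and speeds both formation and recovery.
2. Record a baseline, stimulate, and follow recovery with wavelengths that do not activate iLID. Keep your existing recording window, provided your first curves had clearly flattened within it. Contacts take minutes to disperse, much longer than the photoswitch takes to relax.
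3. Segment the mCherry channel, since ER structures can pass for puncta. Apply a top-hat filter and an Otsu threshold, and exclude intracellular puncta that were present before stimulation.
4. For each frame, record the contact area fraction A, the mean contact size and the contact density.
5. Fit formation with A(t) = A₀ + ΔA(1 − exp(−k_on·t)), where A₀ is the baseline and ΔA is the rise.
6. Restart the clock when the light goes off, and fit A(t) = P + (A_peak − P)exp(−k_off·t), leaving the plateau P free.
7. Report each half-time as ln2/k and the residual fraction as (P − A₀)/(A_peak − A₀).
8. Let a few recordings run longer to confirm that the plateau is stable, and check for a return to baseline before stimulating any cell again.

The first version's curves are a reasonable prediction for the second, and the 40 additional luminal residues call for no extra recovery time.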